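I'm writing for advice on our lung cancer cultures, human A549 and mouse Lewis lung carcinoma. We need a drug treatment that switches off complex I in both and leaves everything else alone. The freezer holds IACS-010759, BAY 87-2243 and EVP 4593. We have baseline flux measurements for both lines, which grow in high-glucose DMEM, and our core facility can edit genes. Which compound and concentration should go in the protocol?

Plan on a separate concentration for each line. EVP 4593 is a sensible first choice because its requirement may only double in mouse cells, while IACS-010759 can need about fivefold more and BAY 87-2243 about twentyfold. This guidance is thinly supported and could reflect tumour type as well as species.

Begin with dilutions bracketing 100–200 nM EVP 4593. After baseline readings, add drug, oligomycin, an FCCP concentration optimised for that line, and finally rotenone plus antimycin A. Maximal respiration is the FCCP reading minus the final reading. Your working dose is the smallest that leaves almost none relative to vehicle. Reduced growth or lost basal respiration can both occur short of that point.

Next, have the core make NDUFS3 knockouts. Treat both genotypes for 72 hours with pyruvate and uridine, and calculate inhibition as 100 × (1 − treated fold growth / vehicle fold growth). Knockout inhibition signals off-target activity, even at a modest-looking concentration.

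Finish in permeabilized cells, where ATP synthesis should fail on pyruvate and malate but continue on succinate.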